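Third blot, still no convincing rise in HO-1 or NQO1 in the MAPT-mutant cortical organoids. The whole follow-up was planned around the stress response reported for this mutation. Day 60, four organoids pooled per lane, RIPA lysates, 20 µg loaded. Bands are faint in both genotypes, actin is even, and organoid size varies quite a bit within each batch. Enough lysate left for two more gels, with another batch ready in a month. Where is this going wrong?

Most likely the organoids aren't stressed enough to induce these proteins, although the blots can't establish that without a positive control. Day 60 is early for many MAPT phenotypes, and standard B-27 contains antioxidants that can keep NRF2 targets low. If the mutation lies in exon 10, as P301L does, very little mutant protein may be present, because young organoids make mostly 3R tau. Check the original report's age, medium and readout, since oxidative vulnerability needn't mean higher resting HO-1 or NQO1.

Weak detection is the next possibility and the quickest to test. Use one gel for 40 µg of each genotype alongside a positive control, such as A549 lysate or cells given 5 to 10 µM sulforaphane overnight. Optimize the antibodies on that control first, and normalize to total protein, as actin saturates easily. A faint control points to the assay. If the control is strong and the genotypes still match, stop blotting for these targets and save the last gel for total tau, phospho-tau and cell markers.

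Composition could also hide a difference. Both proteins are induced mainly in astrocytes, which are scarce at day 60, and large organoids have hypoxic cores that add stress unrelated to genotype. Match sizes next time and collect at least three separate pools per condition.

Split the coming batch, for both genotypes, into usual medium, a week without antioxidants, and withdrawal plus a mild challenge for the final 24 hours. Pilot rotenone at about 0.1 to 1 µM on spare organoids to find a sublethal dose, and give a few sulforaphane to show that the pathway can respond. Use qPCR for HMOX1, NQO1 and GCLM at 6 and 24 hours, since it needs little material, and fix some for cleaved caspase-3 staining.

Keep part of the batch until day 120 or later, and hold the follow-up until a difference appears. If older, challenged organoids also match, rebuild it around a tau phenotype you can measure.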